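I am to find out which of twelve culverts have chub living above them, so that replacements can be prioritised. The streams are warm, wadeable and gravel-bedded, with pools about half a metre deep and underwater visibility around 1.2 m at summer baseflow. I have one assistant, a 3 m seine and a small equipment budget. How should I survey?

My instinct is to let the haze choose for me and take the net. But that judges only one method under the bad condition. A handicap that is obvious for one technique can also affect its substitute, whose misses then pass for absences.

Cloudier water does lower seine detection, and chub probably dodge nets while staying in view, though that explanation is untested. I could end up blaming a passable culvert for an apparently empty reach.

Even near 1 m visibility, snorkeling tends to detect chub better than a small seine, often two to three times as frequently. I'll buy masks, confirm visibility above 1 m, and cover 100 to 200 m above each culvert in good daylight, moving upstream at about 2 m per minute. Each reach gets at least two visits.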